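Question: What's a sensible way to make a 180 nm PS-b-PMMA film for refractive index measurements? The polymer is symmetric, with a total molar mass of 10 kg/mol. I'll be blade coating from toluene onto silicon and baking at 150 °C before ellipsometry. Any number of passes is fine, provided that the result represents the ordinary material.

Best answer: Allowing several passes raises the question of whether a film remembers being made in layers. It can when domains appear before the layers merge and then hold the chains in place. This is the likely reason that longer PS-b-PMMA can keep different cylinder orientations in single and double coats.

That requires microphase separation, however. Your chains have about 100 units, and χ is around 0.04, so χN is near 4, far below the ordering threshold of about 10.5. There will be no domains and no orientation to trap.

Use whichever number of passes gives a smooth 180 nm film, bake it as planned, and fit it as one layer.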